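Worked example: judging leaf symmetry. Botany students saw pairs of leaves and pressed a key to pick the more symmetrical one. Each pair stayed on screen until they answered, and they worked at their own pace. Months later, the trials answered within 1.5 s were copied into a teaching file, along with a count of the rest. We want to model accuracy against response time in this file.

When people learn a deadline, even an unpenalized one, they can demand less evidence as it approaches. Omissions are then rare, and accuracy slides to roughly chance, even on easy trials. Findings on this are mixed, so check each dataset.

These students, however, faced no deadline. A cutoff imposed months later cannot have influenced their decisions. Fit the usual fixed-bound diffusion model with drift variability, dividing its response time densities by the probability of finishing within 1.5 s. Then compare its predictions with late accuracy and the number of excluded trials.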